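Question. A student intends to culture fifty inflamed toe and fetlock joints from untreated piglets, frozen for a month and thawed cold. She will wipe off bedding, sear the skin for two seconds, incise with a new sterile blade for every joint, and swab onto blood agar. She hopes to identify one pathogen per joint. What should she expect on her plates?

Model answer. Carry-over between joints might be suspected, but she changes blades every time.

Her method does, though, trust momentary heat to sterilise a rough barrier that she then cuts across. Microbes in the recesses of such barriers probably outlast the heat and enter the sample. Hair and folds provide those recesses here, and the joints of the foot give most trouble. She should expect more than half of her plates to be mixed, concealing some pathogens and making skin residents look important.

She should add 70% alcohol before searing, allow it to evaporate, take the bottle and wipes away, and then flame for 2–4 seconds. Across joint types, mixed growth then runs at about three in ten, although that estimate is tentative and feet may do worse. To interpret what remains, she should first swab a normal-looking opposite joint in each animal, and compare isolates from affected and control joints of the same type.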